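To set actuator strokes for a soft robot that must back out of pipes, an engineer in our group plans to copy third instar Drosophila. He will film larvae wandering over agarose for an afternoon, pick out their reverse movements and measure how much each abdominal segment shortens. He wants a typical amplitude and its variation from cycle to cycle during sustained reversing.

A quick average from those films would pass off brief retreats as sustained reversing. Wandering larvae back up for under 1% of the time and rarely manage a third wave, so nearly every sampled cycle would begin or end a bout.

He should fasten one filament of dental floss around each larva's thorax, which brings on runs reported at 3–10 waves. He can start with a loop that indents but does not cut. Its reliability in his stock needs a short check: about ten larvae, filmed for 2 min each before, during and after tying, should show runs of three or more waves and then recover.

After 30 s in an inverted dish coated with 0.8% agarose, each animal should be filmed for 1–2 min at 30 frames per second. Tracking denticle bands A1–A8 gives lengths for A1–A7 only. Fractional shortening in each cycle is (maximum length − minimum length)/maximum length.

Since spontaneous reversals may differ, the design record should specify induced backward crawling. He should take his initial actuator strokes from those runs.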